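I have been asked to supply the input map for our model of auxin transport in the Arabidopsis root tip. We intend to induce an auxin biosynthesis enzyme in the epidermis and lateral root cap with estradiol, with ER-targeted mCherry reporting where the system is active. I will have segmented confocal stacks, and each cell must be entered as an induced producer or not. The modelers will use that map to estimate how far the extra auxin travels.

My map will set their starting line, so an extra layer of supposed producers could shorten the estimated travel distance. A simple red threshold invites that error. An inducible ER-mCherry cassette in these tissues gives neighboring cells a faint nuclear and cytoplasmic halo. I suspect mobile free mCherry, but that explanation has not been put to the test here.

I need ER-targeted CFP on the same promoter, since it is detected only in the source cells. First I will screen for a line with clear CFP after 24 hours on 10 μM β-estradiol. Good red induction does not guarantee that. Next I will image wild type with unchanged settings, which matters especially in the autofluorescent meristem. A cell will qualify only if it shows an ER network or a ring around its nucleus above that background, whichever layer it occupies.

CFP might miss weak expression that a more sensitive reporter would catch, so I will note that limit on the file. The modelers will get the cells with clear ER-localized CFP as their producers.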